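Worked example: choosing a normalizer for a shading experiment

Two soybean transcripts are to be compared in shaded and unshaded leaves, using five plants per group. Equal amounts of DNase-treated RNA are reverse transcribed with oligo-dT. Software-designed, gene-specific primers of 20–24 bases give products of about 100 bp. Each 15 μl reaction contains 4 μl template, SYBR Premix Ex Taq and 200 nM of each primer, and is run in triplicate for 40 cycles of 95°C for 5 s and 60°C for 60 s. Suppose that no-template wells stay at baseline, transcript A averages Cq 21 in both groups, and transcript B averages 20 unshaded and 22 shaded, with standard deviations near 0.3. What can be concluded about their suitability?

If the choice of normalizer later proved wrong despite clean no-template wells, the fault would most plausibly lie in something those wells never contain, namely the plant material. One candidate is amplification of the wrong template. Soybean has many closely related duplicate genes, so a primer pair might read two copies, and SYBR reports any double-stranded product. For this to mislead about A, however, the unintended product would have to be abundant and mask a real change. With gene-specific primers that is unlikely, and a stable sum of two copies would still work as a normalizer. A melt curve and a genome search of the primers are inexpensive confirmation.

Residual genomic DNA could also flatten a real difference in A, but it would have to supply much of the signal at Cq 21. That means roughly tens of thousands of copies, or tens of nanograms of soybean DNA per well, which is implausible after DNase treatment.

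Finally, shading might change the mRNA share of total RNA or the efficiency of reverse transcription, making B look variable when it is actually stable. This would require a fourfold general loss of cDNA in shaded samples, together with a fourfold rise in A that happened to cancel it. Modest general shifts are possible, but that coincidence is unlikely. The four-fold change in B relative to A also holds regardless of loading.

Transcript A is therefore a suitable normalizer for this comparison, and B is not. With a standard deviation of 0.3 and five plants per group, the standard error of each difference is about 0.19 cycles, so A is stable to within roughly 0.4 cycles, or about 1.35-fold. B shifts by two cycles, corresponding to about fourfold less transcript in shade if efficiency is near 100%. Normalizing to B would inflate shaded-to-unshaded ratios by that factor.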